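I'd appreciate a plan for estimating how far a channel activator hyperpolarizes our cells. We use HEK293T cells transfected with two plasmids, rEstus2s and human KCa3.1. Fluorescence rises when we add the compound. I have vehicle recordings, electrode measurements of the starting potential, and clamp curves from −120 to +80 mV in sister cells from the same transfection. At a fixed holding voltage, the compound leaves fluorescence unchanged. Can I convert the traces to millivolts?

Yes, use the ordinary conversion. A coexpressed channel is a concern when it is Kir2.1, which shrinks ASAP-type responses and shifts their midpoints positive even without passing current. Yours is KCa3.1, which does not interfere that way, and your calibration already matches your cells.

Subtract background and correct bleaching using the vehicle recordings. Fit a Boltzmann curve to the clamp data and rescale it to equal one at the measured starting potential. Divide each trace by its baseline, read voltage from the curve, and report the hyperpolarization with its uncertainty.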